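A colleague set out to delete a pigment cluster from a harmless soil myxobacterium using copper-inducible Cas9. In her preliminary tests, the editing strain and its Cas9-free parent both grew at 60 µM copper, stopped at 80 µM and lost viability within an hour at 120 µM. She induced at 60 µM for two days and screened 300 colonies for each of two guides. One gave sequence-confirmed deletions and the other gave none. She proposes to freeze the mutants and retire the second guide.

Screens like this arise because guides differ in efficiency, and a deletion appears only when cutting is followed by repair from the donor. A blank can mislead when Cas9 toxicity has kept the inducer far below what the parent tolerates. One generation at about five times the arresting dose, followed by inducer-free plating, may then reveal a weak guide's activity.

Her parent strain, however, stops growing at the same concentration as the editing strain and dies quickly just above it. Copper itself sets the limit. A fivefold pulse would be 400 µM, well beyond what these cells survive, so her choice of the highest dose that permits growth was appropriate.

She should go ahead. She can purify the confirmed mutants, repeat the PCR from outside the homology arms on the purified clones, and freeze them. The second guide should be recorded as below about 1% under this induction, using the 95% bound of 3/n for zero among n colonies. With the deletion in hand, retiring it is reasonable.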